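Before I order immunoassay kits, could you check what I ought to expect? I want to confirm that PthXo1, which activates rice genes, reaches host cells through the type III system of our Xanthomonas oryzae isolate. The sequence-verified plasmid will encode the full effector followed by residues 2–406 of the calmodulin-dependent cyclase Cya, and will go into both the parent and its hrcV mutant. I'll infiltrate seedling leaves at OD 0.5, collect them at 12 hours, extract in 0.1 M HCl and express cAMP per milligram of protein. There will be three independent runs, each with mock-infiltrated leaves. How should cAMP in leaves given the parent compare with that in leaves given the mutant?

Let's follow the fusion from the bacterium to the plate. Both strains make it, but the cyclase is almost inactive there because bacteria lack calmodulin. The export signal sits at PthXo1's amino terminus, so our carboxy-terminal tag leaves it free. The parent can inject the fusion, while the hrcV mutant, missing a core export component, keeps it inside.

Once injected, PthXo1 heads for the nucleus. Could that take the cyclase away from what it needs? It would have to be almost completely deprived of calmodulin or ATP, and both are available in the nucleus as well as the cytosol. The cAMP also passes freely through nuclear pores, and we extract the whole tissue. Plant enzymes will degrade some, but activated Cya is fast enough to keep it well above the low resting level.

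Next we grind the leaf, and undelivered fusion from broken bacteria could meet plant calmodulin. That would raise the mutant's signal if the enzyme had time to work in a neutral extract. Freezing promptly and grinding into 0.1 M HCl stops both the cyclase and the phosphodiesterases, while cAMP survives and stays soluble.

Finally, we divide by protein, some of which the acid leaves in the pellet. That changes the absolute value, but the loss should be similar for identically processed leaves. It would have to differ many times over between strains to imitate or erase delivery.

So we expect much more cAMP per milligram with the parent, roughly tenfold or more, with the hrcV mutant at or near mock. Twelve hours after such a heavy inoculum, growth differences should be too small to explain that gap. Provided a blot shows that both strains make the full-length fusion, this pattern confirms type III-dependent delivery. Order an acid-compatible kit and allow for diluting the parent extracts.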